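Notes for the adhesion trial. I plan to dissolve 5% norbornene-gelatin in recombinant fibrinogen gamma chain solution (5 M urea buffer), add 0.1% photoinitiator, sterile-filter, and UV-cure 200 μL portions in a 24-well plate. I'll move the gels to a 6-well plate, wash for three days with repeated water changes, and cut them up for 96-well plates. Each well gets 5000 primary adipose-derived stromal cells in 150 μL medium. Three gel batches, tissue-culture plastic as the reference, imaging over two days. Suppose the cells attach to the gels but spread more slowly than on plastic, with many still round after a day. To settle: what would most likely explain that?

Your plastic wells cannot reveal anything carried in by the gels, so leftover urea is the first thing to consider. It would need to remain at roughly tens of millimolar to trouble these cells. Your gels are about a millimetre thick, so urea escapes within hours, and each change of a few millilitres dilutes it tenfold or more. Even five changes would take 5 M to around 0.05 mM or less, well below blood levels. Photoinitiator residues leave the same way.

The gels also arrive full of water, which dilutes the medium. A piece of roughly 20 μL would lower osmolarity by about 12%, which cells readily accommodate. Only much larger pieces would matter, and a soak in medium beforehand avoids that.

The likeliest explanation is that the gels are soft. The protein supplies relatively few thiol crosslinks, and swelling loosens the network further, so I would expect a modulus of roughly a kilopascal or less, against gigapascals for plastic. Gelatin provides adhesion sites, so the cells attach, but they cannot readily build the traction needed to mature focal adhesions and flatten. Round cells after a day fit that ordinary response, and I would expect them to be viable, with more spreading by day two.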